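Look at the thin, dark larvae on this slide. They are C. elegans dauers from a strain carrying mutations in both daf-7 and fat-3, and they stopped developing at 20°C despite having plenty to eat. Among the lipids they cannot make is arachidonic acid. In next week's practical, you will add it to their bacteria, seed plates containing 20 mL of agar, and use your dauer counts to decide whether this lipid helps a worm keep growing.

Each count you collect arises from two events. The lipid has to get into the animal, and then the animal has to respond. If either fails, you see a plate full of dauers, and you cannot tell which failed by looking.

That is why you will use the methyl ester, methyl arachidonate. Fed this way, the free acid can appear inactive at the very dose where the ester lets more larvae develop. We suspect that the ester crosses membranes better, but that remains a presumption. Would the sodium salt do? Probably not, because in buffer you are back to the same species as the acid.

So take 10 µL of 100 mM ester in ethanol, mix it with your bacteria, and spread them right away. That is 50 µM, reckoned over the agar. Make a second plate with ethanol alone and a third with free acid, since the evidence is slim enough to deserve your own check. Add 80–100 eggs to each and count after 72 hours at 20°C. Whatever that third plate shows, it cannot rule the lipid out.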